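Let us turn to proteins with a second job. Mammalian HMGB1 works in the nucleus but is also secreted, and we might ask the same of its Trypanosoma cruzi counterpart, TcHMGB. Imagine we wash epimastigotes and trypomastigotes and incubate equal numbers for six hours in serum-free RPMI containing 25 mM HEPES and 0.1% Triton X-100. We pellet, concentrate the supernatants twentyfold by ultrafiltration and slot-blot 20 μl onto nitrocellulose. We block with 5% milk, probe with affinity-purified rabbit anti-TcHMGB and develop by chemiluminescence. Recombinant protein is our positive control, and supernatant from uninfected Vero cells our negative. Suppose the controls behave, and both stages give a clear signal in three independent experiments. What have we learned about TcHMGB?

We have learned that both stages contain TcHMGB, assuming the antibody is specific, but nothing about whether they secrete it.

Protein in a supernatant indicates secretion only if the cells stayed intact, so we must ask how many might have broken. Six hours in serum-free medium alone might damage only a small fraction. Our medium, however, contains 0.1% Triton X-100, several times the concentration at which this detergent forms micelles and a dose routinely used to permeabilise or lyse cells. It will disrupt the membranes of essentially all the parasites within minutes. HMGB proteins are small and bind chromatin reversibly, so six hours gives ample time for some to escape. After pelleting the debris and concentrating twentyfold, we are blotting a detergent extract, and we would expect a clear signal whether or not living parasites ever export the protein.

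Our controls cannot tell these possibilities apart. Recombinant protein shows that detection works, and the Vero supernatant shows that the antibody does not respond to material released by those host cells. Neither reports on parasite integrity, and three independent experiments simply repeat the lysis three times.

To test secretion, we must leave out the detergent and collect supernatants over a short time course, checking motility and propidium iodide exclusion. We should pellet gently, filter the supernatants and run western blots for both TcHMGB and an abundant soluble internal protein that is not normally exported. A dilution series of parasite lysate will tell us what fraction of each has escaped, and the Triton condition can serve as our lysis control. If TcHMGB accumulates outside intact parasites well beyond what leakage of the marker explains, we will then have evidence that it is secreted.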